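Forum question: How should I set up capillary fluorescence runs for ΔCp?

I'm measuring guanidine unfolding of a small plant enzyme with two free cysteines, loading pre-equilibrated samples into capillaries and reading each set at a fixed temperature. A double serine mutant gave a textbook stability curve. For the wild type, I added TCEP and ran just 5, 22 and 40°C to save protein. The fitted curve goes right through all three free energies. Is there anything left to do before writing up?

Best answer: ΔCp is read from the bend in ΔG versus temperature, so a distorted end point feeds directly into it. With three temperatures and three parameters, your curve would pass through the points regardless.

Cold points can be distorted. In wild-type E. coli RNase H, apparent two-state ΔG stays roughly level below 15°C, which can cost a design like yours around a quarter of ΔCp. The behavior hinges on a single cysteine, persists in TCEP, and is absent from the cysteine-free variant. It is established in that one protein, with no settled mechanism, so yours may be fine. Your mutant cannot settle that, though.

First, and most importantly, extend the wild-type series. Aim for replicates at five temperatures besides the coldest, perhaps 15, 22, 28, 34 and 40°C, wherever the protein stays soluble with a native baseline.

Second, leave chilled samples overnight or longer. Should warm ones aggregate, incubate more briefly and verify that different times give midpoints within about 0.1 M.

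Third, withhold 5°C and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using kelvin. Stability peaks at Ts, where the unfolding enthalpy is ΔHs.

Fourth, compare the withheld data with the prediction, allowing for uncertainty in both. Keep them if they agree, since they constrain curvature strongly. Drop and disclose them if they miss systematically in either direction. Repeat for 15°C, because your boundary could differ. A plateau makes ΔCp climb and then steady as cold points are removed.

Fifth, use Tm as a zero-ΔG point only after showing reversibility, such as 80% or better CD recovery after cooling.

Finally, bootstrap the replicates at each temperature for an interval. Show residuals and ΔCp at each cutoff too, since a biased model can still give a narrow interval.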